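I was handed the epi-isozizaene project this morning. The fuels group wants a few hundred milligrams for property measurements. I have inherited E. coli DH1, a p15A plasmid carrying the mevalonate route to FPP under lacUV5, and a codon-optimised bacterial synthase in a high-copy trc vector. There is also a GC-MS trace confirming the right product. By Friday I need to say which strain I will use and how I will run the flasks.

My first instinct is to grow more of what I have. But the trace only tells me that the enzyme works. Optimised codons and plenty of gene copies do not guarantee enough of it under trc, and neither would a strong ribosome-binding site. I could be giving up about two-thirds of the attainable titre. Any FPP left waiting inhibits mevalonate kinase, so I would probably be throttling supply too.

I want T7 driving the synthase, then, and that dictates the host. Plain DH1 has no T7 RNA polymerase, so I need DH1(DE3). I will clone the synthase by itself into a ColE1-type T7 vector. The p15A plasmid is compatible and suitably moderate, so it stays.

How will I know it helped? Support for this comes from only a few enzymes in batch culture, so I will put the old trc plasmid into DH1(DE3) with the same pathway. Both strains get several IPTG levels. I cannot use IPTG to favour the synthase selectively, since the pathway responds too.

The medium can be refined later. For now, I will put 250 mL of Terrific Broth with 4% glycerol in each 1 L flask, add 50 mL of nonane and allow 72 hours at 30°C after induction. I will sample at 24, 48 and 72 hours. My titre is the concentration in nonane times the nonane volume left, divided by the broth volume. Assuming that all 50 mL remains would flatter me.

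If I can, I will assay soluble synthase and cellular FPP. Enzyme up, FPP down and product up would support my diagnosis. If FPP stays high, I will look at folding or slow turnover. If it is low with no extra product, I will look at supply or burden.

Finally, I will dry the overlay, strip it under reduced pressure and run silica in hexanes. Dodecane would make that evaporation much harder.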